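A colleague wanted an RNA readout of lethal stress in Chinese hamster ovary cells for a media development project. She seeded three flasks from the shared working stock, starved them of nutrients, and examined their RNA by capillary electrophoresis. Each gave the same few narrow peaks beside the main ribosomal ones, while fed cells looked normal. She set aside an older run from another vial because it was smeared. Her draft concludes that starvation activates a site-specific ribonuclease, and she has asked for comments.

These traces arise because most cellular RNA is ribosomal, so its breakdown products show up between 28S and 18S and below 18S. In clean mammalian cells dying from chemotherapy and many other stresses, that signal is typically diffuse. Mycoplasma can turn it into a few narrow bands. The run she set aside may therefore show the real response. Her three flasks would share any infection, and normal RNA in fed cells does not exclude one.

Evidence for this effect is narrow, and it may not extend to starved hamster cells. Apoptosis and antiviral responses can also give discrete fragments. She can settle the matter as follows, with the first two steps mattering most.

1. Test the cultures used for Mycoplasma by PCR. Meanwhile, withdraw the ribonuclease claim and describe the peaks as possibly due to contamination.
2. If they are positive, starve clean or cured and retested cells. A shift to diffuse fragments implicates infection. Only bands that remain in clean cells justify work on specific cleavage.
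3. Vary the severity and length of starvation, extracting fed controls alongside. Intact controls and a smear that grows with stress argue against bad handling.
4. Divide all abnormal area, including diffuse signal, by the summed 28S and 18S areas. Keep boundaries fixed and normalize this disruption index to matched controls. Published values use a proprietary algorithm and may differ.
5. Use conditions leaving more than about 5 ng/µL of RNA. Report unscorable samples, since omitting them understates the damage.
6. Probe northern blots for both ends of 28S. Bacterial rRNAs near 1.5 and 2.9 kilobases can resemble fragments, although host origin does not rule out an effect of infection.
7. Verify death through counts below starting numbers, failed regrowth after refeeding, and increased sub-G1 DNA.

With clean cultures, she can report disruption as associated with death, leaving the enzyme unassigned. A low index would not establish survival.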